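Can tidying a sample remove the answer? Worms homogenized without detergent are usually spun to clear debris before a protein is measured. Membranes and their attached proteins sink too, sometimes more in one strain than another, so a protein can appear scarce when it is simply in the pellet.

Population geneticists tidy their data by dropping DNA sites that could not be read in almost all samples. Those are disproportionately the sites that differ between individuals, so the population looks too uniform. Both procedures discard a nonrandom part of what they set out to measure.

Exercise.

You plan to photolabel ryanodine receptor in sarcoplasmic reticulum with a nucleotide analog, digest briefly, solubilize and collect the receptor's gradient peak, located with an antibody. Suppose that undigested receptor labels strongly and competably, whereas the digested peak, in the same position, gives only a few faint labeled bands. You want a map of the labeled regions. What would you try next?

Solution. Taking the peak is the tidying step, and the unexamined fractions correspond to the pellet and the dropped sites. Only fragments that hold on to the complex are kept, so a map of the faint bands could omit the principal labeled region. Neither control excludes this, since sedimentation is insensitive to modest losses of mass and the antibody tracks only pieces that it binds.

The analogies cannot say where to look. For this receptor, limited evidence points upward: a large, heavily labeled fragment can stay near the top, probably detached by detergent.

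Examine every fraction and the pellet for label and protein, using digests labeled with and without competitor. Sequence the competable bands, including those traveling with the calcium pump, which could otherwise be dismissed as contaminants. Quantify each receptor fragment wherever it lies. Also load a labeled digest of purified receptor directly. Bands present there but absent from the peak would support shedding, although purification can itself alter labeling and cleavage.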